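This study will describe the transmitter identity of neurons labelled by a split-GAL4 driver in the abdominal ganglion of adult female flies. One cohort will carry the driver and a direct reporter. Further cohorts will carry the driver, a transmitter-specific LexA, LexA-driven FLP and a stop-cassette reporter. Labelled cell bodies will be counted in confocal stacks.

The parent and the intersections will be counted in different animals with different reporters, so nothing in the design shows that one population contains the others. In this tissue, such intersections can total nearly twice the parent, although how many drivers behave this way is unknown.

We will count Cha, Gad1 and VGlut intersections alongside the parent, because one intersection alone can resemble an ordinary subset. Each genotype will be reported separately with its mean, spread and number of animals. We will compare the intersection total with the parent to look for a mismatch.

For composition, about six ganglia per genotype will be stained for reporter, nuclei and GABA (1:100), imaged under identical settings and scored blind. GABA-positive and GABA-negative reporter cells will be tallied separately, since some Gad1 intersection cells do not stain. A fit within the recounted parent in both classes will make nesting plausible only, while a clear excess will bar any description as subsets.

Under either outcome, our sole percentage will be the share of the parent's own reporter cells that stain for GABA.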